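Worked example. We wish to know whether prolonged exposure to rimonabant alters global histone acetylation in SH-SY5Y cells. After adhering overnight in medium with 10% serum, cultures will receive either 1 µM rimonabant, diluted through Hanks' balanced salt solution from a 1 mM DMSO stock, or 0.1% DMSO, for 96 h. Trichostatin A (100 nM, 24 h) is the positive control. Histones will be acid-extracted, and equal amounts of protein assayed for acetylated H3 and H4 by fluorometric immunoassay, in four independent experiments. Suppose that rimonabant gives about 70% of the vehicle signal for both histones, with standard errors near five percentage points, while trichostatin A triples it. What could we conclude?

Let's imagine the 30% fall proves wrong although the controls behaved, and trace it backwards. Trichostatin A shows that the assay responds to acetylation, but it cannot show that equal protein means equal histone. Acid extracts contain other basic proteins, so a lower histone share would pull H3 and H4 down together. We would need nearly a third less histone per microgram, consistently across four experiments. That implies substantial cell death or altered extraction, which is unlikely with 1 µM rimonabant largely protein-bound in 10% serum. A total H3 measurement on leftover extract would confirm this.

Further back, could four days of DMSO shift acetylation? It can at percent concentrations, but we have only 0.1%, and the thousandfold stock dilution gives the drug arm the same amount. Any baseline shift is shared. Could this greasy drug precipitate or stick to plastic in Hanks' solution? Some may, but that would lower exposure and shrink the effect rather than create it.

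We can therefore conclude that 96 h at a nominal 1 µM rimonabant lowers global H3 and H4 acetylation by about 30% relative to vehicle, with a rough 95% interval of 15 to 45%. Whether this involves CB1 receptors, acetylation enzymes or slower proliferation remains open.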